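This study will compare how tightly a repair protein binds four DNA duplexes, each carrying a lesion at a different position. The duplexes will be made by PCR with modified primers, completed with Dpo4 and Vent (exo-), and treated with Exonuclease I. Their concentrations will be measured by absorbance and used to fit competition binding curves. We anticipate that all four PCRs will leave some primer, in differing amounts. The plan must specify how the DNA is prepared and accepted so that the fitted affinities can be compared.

The fits require that the measured DNA be the intended duplex. Primer dimers would add to the absorbance and could compete for protein, distorting each affinity by a different amount. Adding Exonuclease I directly to a Dpo4 and Vent (exo-) reaction at 37 °C can generate such dimers when primers and dNTPs remain, and this single-strand nuclease does not remove them. Although the basis is laboratory experience rather than a controlled study, we will remove the polymerases and dNTPs before every digestion.

Each duplex will be prepared as follows.

1. We will record residual primer in the PCR by PAGE, column-purify the product, and perform bypass for 1 h at 55 °C.
2. Immediately afterwards, we will purify the reaction on another silica column and return the DNA to an exonuclease-compatible buffer containing magnesium. A faint primer band will not exempt a sample, because no threshold for dimer formation is known.
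3. We will add 0.5 µl of heat-labile Exonuclease I per 100 µl and incubate for 4 min at 37 °C. Samples will stay on ice while the block heats to 80 °C, followed by 1 min of inactivation.
4. We will column-purify, elute in 50 µl of 10 mM Tris-HCl, pH 8.0, and inspect each duplex by native and denaturing PAGE.

Should dimers persist, we will compare the PCR product, the finished bypass reaction, and aliquots digested with and without prior cleanup, using PAGE with a sensitive stain. Dimers already present before digestion will be dealt with by correcting the earlier step or by gel purification.

Because the added column probably loses some DNA, concentrations will be measured on the final eluates. Only preparations showing full-length duplex without a dimer band will enter the competition fits.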